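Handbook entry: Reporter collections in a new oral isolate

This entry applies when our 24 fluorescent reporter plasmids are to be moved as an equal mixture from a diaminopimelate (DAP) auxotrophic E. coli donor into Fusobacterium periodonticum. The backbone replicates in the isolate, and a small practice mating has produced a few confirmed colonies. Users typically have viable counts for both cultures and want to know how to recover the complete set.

1. Split a recipient culture three ways: untreated, 12% (vol/vol) ethanol for 15 minutes, and 42°C for 15 minutes. Do not default to heat, because the helpful stress varies by organism. Ethanol can roughly quadruple transfer into F. animalis where heat gives no clear gain, but the evidence is narrow and may not extend to this species.
2. Wash every portion before adding donor, so that ethanol never enters the mating.
3. Mate anaerobically with DAP, then select without it to eliminate the donor. Repeat with several independent cultures, since small counts are noisy.
4. Count viable recipients before and after treatment. Choose the condition by total transconjugants as well as frequency, because killing can inflate the ratio. Shorten or weaken any treatment with poor survival.
5. Size the final mating using k × ln(20k), which gives 95% confidence of recovering k equally abundant plasmids. Here that means about 150 independent transconjugants, divided by your measured frequency. At 10^-8, prepare 15 billion recipients, plus a margin.
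6. Genotype the colonies, because siblings and uneven growth can conceal missing reporters.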